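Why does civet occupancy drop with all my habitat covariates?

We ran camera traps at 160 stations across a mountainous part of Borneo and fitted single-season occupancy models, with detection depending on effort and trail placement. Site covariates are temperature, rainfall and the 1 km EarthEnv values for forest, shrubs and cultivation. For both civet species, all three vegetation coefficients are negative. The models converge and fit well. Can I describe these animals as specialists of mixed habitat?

Not on those coefficients alone. Your model accounts for missed animals, but it takes the covariates at face value. EarthEnv blends several land cover maps, so a middling forest value might describe a partly wooded cell or a cell that only some maps call forest. Disputed cells score modestly in everything. If civets occupy them, all your slopes can turn negative. This comes from the layers, so it affects camera surveys just as it does presence-only models.

Here is what I would do.

1. Set out the signs of all influential classes for both species together. Check whether any class has a positive effect. If none does, suspicion grows.

2. Build a raster holding the highest class value in each cell: C = max(p1, ..., pK). Use every class except open water, including those absent from your formula.

3. View that certainty raster next to predicted occupancy. Then compare C at stations with civets against all stations and the surrounding landscape, looking closely at ridges and persistently cloudy slopes. This is the key check, and it is relative, as there is no standard value for "low".

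4. If high occupancy coincides with low C, report that civets were associated with uncertainly classified cells. Real patchwork, vegetation outside the legend and wrong labels are all candidates, so leave out "specialist" and "avoids".

5. Use vegetation plots or independent high-resolution images to see what those cells contain. Heterogeneity computed from EarthEnv would be circular, because disputed labels inflate it.

6. Rerun with only climate in the occupancy term, then with canopy height or productivity in place of the classes. Compare the area predicted occupied and the spatial overlap, as well as AUC or your usual performance measure. Good fit cannot validate a covariate's meaning, and these substitutes may add little.

How much this distorts estimates is poorly known, which makes step 5 worth the effort.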